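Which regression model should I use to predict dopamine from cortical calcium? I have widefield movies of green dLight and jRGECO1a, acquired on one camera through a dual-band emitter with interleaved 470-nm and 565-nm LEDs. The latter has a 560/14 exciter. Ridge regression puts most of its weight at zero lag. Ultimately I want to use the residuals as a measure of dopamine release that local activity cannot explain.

Check your predictor before choosing a model, because it may contain dLight fluorescence. Phosphor-converted 565-nm LEDs produce a violet peak near 425 nm that can get past a 560/14 and excite green sensors. Your emitter passes that fluorescence, so regression could remove real dopamine signal, and cross-validation would not warn you.

Put a 450-nm longpass on that LED. How much leaks is poorly characterized, so compare a dLight-only specimen's 565-nm frames before and after. If they darken beyond the filter's ordinary loss, collect new movies before unmixing or fitting anything.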